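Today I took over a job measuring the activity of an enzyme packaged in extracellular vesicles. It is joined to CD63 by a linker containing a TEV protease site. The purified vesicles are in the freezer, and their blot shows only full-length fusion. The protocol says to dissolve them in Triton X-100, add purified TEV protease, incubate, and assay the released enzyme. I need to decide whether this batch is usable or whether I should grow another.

In vesicles loaded through a self-cleaving NS3 cassette, the proportion of free cargo is effectively fixed by the time of isolation. That is why such vesicles should be made without asunaprevir, and why warming a tethered batch would not rescue it.

My protocol does not rely on an enclosed cassette cutting itself. I dissolve the membrane and supply fresh protease, which can then reach the linker. Full-length fusion is exactly the starting material I should have, so I will use this batch.

I will thaw an aliquot, solubilize it and divide it between tubes with and without TEV protease. After incubating under the supplier's recommended conditions, I will blot early and late samples for the enzyme and calculate free signal divided by free plus fusion signal. If digestion is incomplete, adding protease or extending the incubation is reasonable. Once the fraction levels off, I will run the activity assay, with a blank containing detergent and TEV and an enzyme standard in the same buffer.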